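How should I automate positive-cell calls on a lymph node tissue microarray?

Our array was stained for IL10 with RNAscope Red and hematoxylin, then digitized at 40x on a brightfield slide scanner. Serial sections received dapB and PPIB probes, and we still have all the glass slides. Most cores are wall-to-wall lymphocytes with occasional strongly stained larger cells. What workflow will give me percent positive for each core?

The standard workflow is color deconvolution followed by spot detection, but software cannot reliably recover dots that dark nuclei obscured in the original scan. It may find your large cells and label weakly expressing lymphocytes negative.

Rescan the glass with a TRITC/Cy3 channel, since the red chromogen is already fluorescent. An ordinary widefield fluorescence microscope works if your scanner lacks that option. Expose for dim spots, and take a shorter exposure wherever strong cells saturate.

Register the scans, segment on brightfield, and run spot detection on fluorescence. Flag diffuse objects and those that also show in green, and assign shared-edge spots to neither cell. Tune intensity, size and spots-per-cell settings on identically acquired dapB images until fewer than 1% of cells pass. Allow a "not detected" call only below those settings and in cores with good PPIB signal.

For each cell class, export fluorescence-only positives divided by total fluorescence positives. That measures your undercount, which is plausible in lymph node but inferred from mouse marrow. Finally, vary the settings slightly to check stability.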